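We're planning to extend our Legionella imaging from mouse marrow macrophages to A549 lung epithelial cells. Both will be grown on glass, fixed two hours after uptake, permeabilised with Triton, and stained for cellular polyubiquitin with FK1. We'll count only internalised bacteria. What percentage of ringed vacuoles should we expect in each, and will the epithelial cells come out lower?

You're moving a visibility-based score into a new background. When a stain marks both an object and the material around it, the score can fall either because the object has less or because its surroundings have more. FK1 labels cytosol as well as vacuoles, so bright A549 cytosol could give you a low number that you'd mistake for weak epithelial recruitment.

Expect roughly 65–80% for wild type in the macrophages. I can't predict A549. Human U937 cells usually reach about 55–70% or more intact, but even there labs differ on whether the cytosol conceals rings.

Find out by running wild type and the translocation-defective dotA mutant in intact cells of both hosts, with matched, unsaturated imaging. If the two are plainly different, keep your method. If wild type is lost in a bright cytosol, don't call recruitment reduced. Break both hosts gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, and spin the postnuclear supernatants onto coated coverslips. Fix and stain these, and compare hosts once you've confirmed that the macrophage score survives the handling and dotA remains negative.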